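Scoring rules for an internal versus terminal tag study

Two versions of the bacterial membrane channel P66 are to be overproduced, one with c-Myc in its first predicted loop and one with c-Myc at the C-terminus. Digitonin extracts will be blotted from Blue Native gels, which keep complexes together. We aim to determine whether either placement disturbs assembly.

Once membrane delivery and solubility are confirmed, every extract will be blotted twice, using P66 antiserum and anti-Myc. On native blots of overproduced P66, anti-Myc misses the C-terminally tagged protein, which antiserum shows as a smaller form. Conversely, antiserum misses another mutant's full-size complex that anti-Myc detects.

Controls will be equally expressed untagged wild type and a P66-negative strain, with function tested independently. A blank probe will count as uninformative. If both probes show only smaller forms beside fully assembled wild type, we will report likely impaired assembly or stability. Otherwise, we will tabulate each antibody's bands.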